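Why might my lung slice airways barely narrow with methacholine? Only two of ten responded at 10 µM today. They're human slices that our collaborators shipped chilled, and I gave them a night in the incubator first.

My best bet is incomplete recovery or injury from chilled shipping, since 10 µM methacholine should narrow most healthy human airways. Try fresh methacholine at 100 µM, imaging for 10 minutes, then wash and try 100 µM histamine. Use the results to separate these causes:

1. Weak responses to both suggest cold injury, especially with sluggish cilia. Wash several times, allow another 24 to 48 hours in serum-free medium, and retest at 37 °C.
2. Poor airway selection is likelier if cilia beat well but neither drug works. Choose round, cross-cut airways with intact walls, and use the ciliated lining to exclude vessels.
3. Agarose in the lumen can splint a healthy airway open. Look for a translucent plug and skip those airways, as it won't melt at 37 °C.
4. A response to histamine alone suggests muscarinic blockade, so ask whether the donor received tiotropium or a similar drug. If fresh methacholine works, retry it at 10 µM to distinguish bad stock from reduced sensitivity.

Include today's two responders as positive controls. If extra recovery doesn't help, ask your collaborators to test contraction before dispatch and ship overnight in preservation solution, with a temperature logger and no contact with frozen packs. Prescreen the next batch and keep airways that lose at least 20 to 30% of their lumen area.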